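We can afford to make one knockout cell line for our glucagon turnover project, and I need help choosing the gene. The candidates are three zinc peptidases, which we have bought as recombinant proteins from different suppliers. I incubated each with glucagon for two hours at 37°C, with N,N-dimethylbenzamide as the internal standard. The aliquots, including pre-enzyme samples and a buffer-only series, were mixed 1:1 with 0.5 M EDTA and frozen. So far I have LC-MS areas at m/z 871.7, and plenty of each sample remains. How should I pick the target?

Areas at m/z 871.7 come from quadruply charged glucagon that still has its original mass. They shrink when the chain is cut, but also when its methionine oxidizes. In a susceptible peptide, oxidized chains can build to almost half the total over an incubation like yours, enough to send you after the wrong gene.

Subtracting the buffer series will not settle this, because oxidation may differ among enzyme preparations. How often that happens is not well established, so check all three directly before ranking them.

1. Reinject the first and last aliquots of each reaction in full-scan mode, covering m/z 300–1200. Search for cleavage products and oxidized whole glucagon. If oxidation is negligible, your existing areas will do.

2. Otherwise, rerun every aliquot with channels for each whole form present. Use m/z = (M + 15.999n + 1.007z)/z, with average mass M = 3482.8, n added oxygens and charge z. At 4+, the first three forms appear at 871.7, 875.7 and 879.7. Include higher oxidation states if seen, and keep the same abundant charges in all runs.

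3. Give each peak its own integration window, expecting the sulfoxide ahead of the parent.

4. Calculate R = (unmodified area + every oxidized area)/internal standard area, summed over your chosen charges. Base the decision on 100 × R(t)/R(0), the percentage still uncut, and tabulate oxidation separately.

5. Should R drift in step with oxidation, calibrate against intentionally oxidized glucagon and divide each area by its relative response.

6. Where R falls and fragments accumulate, fit R(t) = R(0)exp(−kt) and compare k per unit enzyme concentration. Investigate adsorption or unmonitored modifications if there is loss without products. Accept a flat, fragment-free course as negative only if that enzyme cuts a known substrate in parallel.

Choose among the enzymes with confirmed cleavage, weighing their rates against their expression and access to glucagon in your cells.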